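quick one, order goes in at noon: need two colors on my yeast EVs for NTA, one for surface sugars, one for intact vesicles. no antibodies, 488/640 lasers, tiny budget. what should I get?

Order concanavalin A conjugated to Alexa Fluor 647 or CF640R for the sugars, and CFDA-SE (often sold as CFSE) for the 488 channel. The smallest packs are plenty.

1. ConA binds yeast mannans. Start around 1 to 10 µg/mL for 30 minutes in HEPES saline with 1 mM calcium and 0.1 mM manganese. Spin the stock first, and watch for rising size, since it can clump vesicles.
2. CFDA-SE lights up after esterase cleavage and then attaches to proteins. Try 20 to 40 µM for one to two hours at 37 °C, before the ConA, and avoid Tris. Make sure you buy the diacetate form.

Green signal is only a proxy for intactness, and vesicles with little esterase will be missed. Calcein AM is a stricter integrity test because it leaks from damaged vesicles, but it is often too dim for NTA. If esterase labeling fails, MemGlow 488 is a fallback, though it also stains membrane fragments.

Add methyl alpha-D-mannopyranoside to the order, since 200 mM makes a cheap ConA specificity control, plus dry DMSO if you have none. Remove free dye by size exclusion, and run dye-only and detergent controls. ConA can suppress another dye's signal when they are added together. Your pair may be unaffected, but keep ConA last and check each channel's positive fraction against its single stain.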